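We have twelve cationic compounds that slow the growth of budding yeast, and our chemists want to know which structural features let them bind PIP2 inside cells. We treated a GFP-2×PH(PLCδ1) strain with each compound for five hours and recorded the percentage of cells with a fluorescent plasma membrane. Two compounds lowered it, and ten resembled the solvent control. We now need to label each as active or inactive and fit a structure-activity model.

Labeling those ten inactive could train the model on false negatives. To see why, consider how the signal forms.

In a simple equilibrium picture, the bound fraction of probe is f = L/(Kp + L), where L is free PIP2 and Kp is the probe's dissociation constant. A weak binder at free concentration C, with dissociation constant Kc, holds about LC/Kc of the lipid. With total probe P, total PIP2 is therefore:

T = L + Pf + LC/Kc.

When T is ample and Kp is small, the compound can reduce free lipid while f stays near one. Signaling suffers, yet the membrane stays bright. Lowering T brings L toward Kp, where the same compound moves f visibly. Lowering it too far leaves no signal to lose. You therefore need partial depletion.

1. Express galactose-inducible myristoylated PI3K p110α, which converts PIP2 to PIP3. Use kinase-dead p110α as the control. The CAAX-anchored form depletes too much.
2. Grow both reporter strains in raffinose, then add 2% galactose for five hours, with and without compound. Adjust induction until the active enzyme alone gives intermediate labeling.
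3. Score over 100 cells per group in at least three experiments, sizing the work from a pilot. Tally spots separately, since they need not be PIP2-specific.
4. For each strain, calculate D = percent labeled untreated − percent labeled treated. Sequestration predicts D(active) > D(kinase-dead).
5. Without the probe, test whether a tolerated dose preferentially inhibits cells expressing soluble p110α, which is harmless alone. Compare with kinase-dead cells on the same galactose medium. Repeat with PLC1 overexpression against empty vector, and check that Congo red shows no such interaction.

Assign the model's labels from these results, calling them reduced PIP2 availability until total PIP2 measurements exclude depletion. The approach rests on neomycin alone, and probe competition is inferred, so check that imaging and growth agree for each compound.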